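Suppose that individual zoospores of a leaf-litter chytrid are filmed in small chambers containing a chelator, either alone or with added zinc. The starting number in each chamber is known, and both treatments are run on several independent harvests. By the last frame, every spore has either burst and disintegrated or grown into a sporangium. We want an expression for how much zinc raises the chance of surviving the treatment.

Each of N starting spores must be growing, arrested or dead, so N = G + A + D. Survival is (G + A)/N, whereas counting sporangia gives G/N. The shortfall, A/N, is why stalled spores normally need several days in plain medium before protection can be judged. Here every spore either grew or disintegrated, so A = 0 and survival equals G/N. The ordinary count is therefore sufficient. Calculate G/N with zinc minus G/N without it for each harvest, and report the mean difference with its confidence interval.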